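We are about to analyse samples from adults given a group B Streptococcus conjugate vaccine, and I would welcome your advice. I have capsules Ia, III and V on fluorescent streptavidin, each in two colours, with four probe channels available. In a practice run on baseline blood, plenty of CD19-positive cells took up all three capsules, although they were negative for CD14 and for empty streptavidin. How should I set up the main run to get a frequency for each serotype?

Staining like yours can arise because all three capsules display α2,3-linked sialic acid, which some B cells apparently bind through Siglecs. They are binding the sugar itself, so CD14 exclusion, empty streptavidin and double labelling cannot correct the count. Deleting them all could also remove vaccine-specific cells.

The change that matters is to add unlabelled anti-Siglec-9, such as MAB1139, at 10 µg/mL after surface staining and before the capsules. Try 15–20 minutes on ice without washing, although the best timing is unknown. Then add your probes at around 2.5 µg/mL for 30 minutes on ice and wash.

Make sure every serotype has a different colour pair. Accept only cells positive for that pair and negative in both remaining probe channels, and use an unassigned pair to measure background. Tabulate any remaining multiple binders separately, as they may be truly cross-reactive.

This block has little published support, so repeat your practice run with and without it. The triple binders should shrink while single-capsule populations hold steady. Do not turn that difference into a general correction factor.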